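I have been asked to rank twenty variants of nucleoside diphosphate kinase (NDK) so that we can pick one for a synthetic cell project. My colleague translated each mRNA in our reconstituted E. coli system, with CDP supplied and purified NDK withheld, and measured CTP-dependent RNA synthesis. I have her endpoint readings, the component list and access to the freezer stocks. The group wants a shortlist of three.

I cannot rank these until I know who made the CTP. A component used at micromolar levels needs only 0.1% contamination to contribute nanomolar host NDK, which could make dead variants look useful.

My most important change is to remove trigger factor. Its preparations can keep high NDK activity after treatment that cleans other proteins, and translation can proceed without it. Any variant requiring it gets a verified clean batch.

I will assay components individually before and after cleaning, at twice working concentration, with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. The buffer is 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. I will read ATP with a fluorometric kit, using controls without CTP to account for myokinase.

All remaining tagged proteins get two consecutive affinity columns. I will begin with high-salt, nonionic detergent washes and adjust them by assay.

For ribosomes, my base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I will dilute them twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, spin at 150,000 g for two hours at 4°C, then rinse and dissolve the pellet in base buffer with 30 mM KCl. After repeating that wash, I will do three rounds of tenfold dilution in the low-salt buffer and concentration on a 30 kDa filter.

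I will compare the assembled mixture with a blank and 1.6 and 16 nM NDK, then confirm that NDK mRNA stimulates RNA synthesis. Yield may become too low to quantify on gels, so I will keep some cruder mixture for checking expression.

These washes come from one laboratory and are not proven best. Whether creatine kinase and myokinase must go is also unsettled, so I will measure background CTP formation with and without each. Then I can remeasure and rank the variants.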